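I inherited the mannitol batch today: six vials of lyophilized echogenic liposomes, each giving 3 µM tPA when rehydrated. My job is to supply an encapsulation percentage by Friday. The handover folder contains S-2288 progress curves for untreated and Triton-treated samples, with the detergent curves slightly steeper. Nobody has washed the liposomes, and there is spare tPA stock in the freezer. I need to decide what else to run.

I must inhibit the exposed tPA with PAI-1 and measure what keeps working. A peptide as small as S-2288 may reach enclosed enzyme in this material, so subtracting the existing slopes could make loaded liposomes look nearly empty. PAI-1 is a protein and should stay outside.

I'll prepare equal volumes with buffer (A), PAI-1 (B), Triton (C), and both (D). Triton goes in first at 0.5%, followed by a threefold molar excess of active inhibitor, each for five minutes at room temperature. After diluting into the linear range, I'll read initial slopes at 405 nm.

My answer is 100 × B/A, with 100 × D/C reported as background. I mustn't discard B as a bad control, because activity that persists there and vanishes in D is the shielded enzyme. Free tPA should be almost silenced, and B should hold with more inhibitor.

The evidence is narrow and labs disagree, so I'll check C after correcting for Triton's effect on free tPA. If it clearly exceeds A, I'll use that corrected C in 100 × [1 − (A − B)/C].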